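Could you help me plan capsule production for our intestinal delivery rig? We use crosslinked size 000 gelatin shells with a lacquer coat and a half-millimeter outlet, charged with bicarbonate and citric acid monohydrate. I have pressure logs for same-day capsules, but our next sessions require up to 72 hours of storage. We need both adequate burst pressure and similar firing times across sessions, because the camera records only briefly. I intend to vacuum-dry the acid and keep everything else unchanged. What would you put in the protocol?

Your timing requirement justifies drying the acid, but you must then protect the outlet while pressure builds. The crystal water helps drive the reaction inside a shell that admits little liquid. Without it, pressure rises slowly, and the soaked gelatin probably weakens in the meantime. Drying alone could leave you with under half your present burst pressure.

I would proceed as follows.

1. Dry the acid under vacuum at 55 °C for three nights.
2. Use a more water-permeable polyurethane in place of the lacquer next to the powder. Expect a benefit only when the enteric layer is also present.
3. Mix and fill at 15–19% relative humidity in a nitrogen-purged box, because even dried acid deteriorates without control of the air. Start from 1.2 parts bicarbonate to one part acid by mass, about 420 mg per shell, and close the seam with UV-curing glue.
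4. Dip the body and outlet three times in a 7% ethanol solution of an enteric polymer that dissolves above pH 5.5. This is the key step, and it can double the pressure or better.
5. Once the coating is dry, close the capsules in foil pouches in the box and heat-seal them. Avoid cold and desiccant, which make shells brittle.
6. At each session, pressurize for 30 minutes in simulated gastric fluid, then transfer to intestinal fluid. Shells may rupture after about an hour in acid.
7. Log at least five fresh and five stored capsules, recording assembly humidity, lag, slope and failure location. Judge absolute pressure against your requirement. Clumps and wall holes suggest premature reaction, while a long lag with intact walls suggests too little water.

Do that check before booking the camera, since the supporting evidence is modest and does not establish storage for weeks. If you can tolerate later firing after all, simply keep the undried monohydrate and your current coating, and adopt the dry-air assembly and packaging.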